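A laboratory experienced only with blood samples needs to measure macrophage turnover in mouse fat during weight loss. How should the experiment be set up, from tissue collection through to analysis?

Combine absolute macrophage counts with EdU pulse-chase labelling, and practise digestion on spare mice first, since it is the main difference from blood.

1. Compare lean, obese and weight-loss groups, starting with about eight mice each per time point. Feed 60% fat diet for 12 weeks, switch to chow, and sample at days 0, 3, 14 and 42.
2. Inject EdU at 25 mg/kg intraperitoneally three hours before collection to measure local proliferation. In separate cohorts, label before the switch and follow label loss.
3. Collect blood, perfuse with PBS, and weigh the whole epididymal pads. Fix a piece for histology.
4. Mince and shake in 1 mg/mL collagenase II with 1% BSA for 30 to 40 minutes at 37°C.
5. Filter at 100 µm, spin at 500 g for ten minutes, remove floating fat and lyse red cells.
6. Block Fc receptors and stain for viability, CD45, CD11b, CD64, MerTK, F4/80, CD11c, MHCII, Ly6C, Ly6G and Siglec-F. Fix and detect EdU, adding PE conjugates afterwards.
7. Acquire with counting beads, using fat for fluorescence-minus-one and no-EdU controls because its macrophages are strongly autofluorescent.

Gate macrophages as CD64+ MerTK+, since F4/80 also marks monocyte-derived dendritic cells, whose division could be mistaken for macrophage proliferation. Whether that matters during weight loss is uncertain, so check EdU separately in the remaining CD11c+ MHCII+ cells.

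Report cells per depot as well as per gram, since shrinking fat can mimic accumulation. Label loss can reflect death, exit or division, so add cleaved caspase-3 staining on sections. If monocyte replacement is the main question, inducible CCR2 fate mapping is better.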